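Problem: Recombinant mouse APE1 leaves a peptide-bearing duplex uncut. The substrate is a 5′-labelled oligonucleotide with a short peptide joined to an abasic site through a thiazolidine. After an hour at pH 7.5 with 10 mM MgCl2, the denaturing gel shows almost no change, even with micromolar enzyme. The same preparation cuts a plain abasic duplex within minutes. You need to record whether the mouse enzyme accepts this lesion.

Likely cause: The buffer contains too much magnesium. Human APE1 barely cuts this adduct at 10 mM MgCl2, however well it cuts plain abasic sites, so extra enzyme is a poor remedy. The mouse enzyme may behave similarly, but you must test that.

Remedy:

1. Run a parallel series in 30 mM HEPES-NaOH pH 6.8, 0.1 mM MgCl2, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Allow for EDTA in your stocks, which can bind all that magnesium.
2. Titrate from 0.1 to 600 nM enzyme at 30°C, sampling freshly annealed duplex over 40 minutes. Human APE1 saturates near 20 nM. Beyond your plateau, incubate longer.
3. Measure loss of the adduct band against enzyme-free and 10 mM EDTA controls, since contaminating abasic DNA yields the same 5′ product.
4. Repeat with a 3′ label. An adduct-bearing fragment, slower than the plain abasic product, confirms incision.

Record resistance only if both buffers fail with excess enzyme and long incubation while the abasic control is cut. State the buffer with your result.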